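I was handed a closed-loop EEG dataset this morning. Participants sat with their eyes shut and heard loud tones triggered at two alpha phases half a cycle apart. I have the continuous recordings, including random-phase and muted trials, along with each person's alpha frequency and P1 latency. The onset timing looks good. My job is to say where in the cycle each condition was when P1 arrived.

Ordinarily I would filter forward and backward and take the Hilbert angle, but that mixes in roughly 200 ms of future signal. Opposite conditions can then look almost aligned at P1, probably because the later evoked response dominates both. Good onset timing won't protect me, and convergence wouldn't mean the triggers missed.

So I need raw windows that stop at onset and at P1. I'll Fourier transform each, zero the negative frequencies, double the positive ones, and multiply by the complex response of a causal band-pass covering 0.75 to 1.25 times the person's alpha frequency. After inversion, the final sample's angle is my phase. This is the endpoint-corrected Hilbert transform.

I'll judge targeting at onset and report the causal P1 phases, which should be nearly opposite. Since the filter lags, they mostly reflect prestimulus alpha and can't exclude a real reset.

Leakage is only the likely explanation, so I'll add the mean random-phase response to the muted trials and try both pipelines. If the zero-phase angles converge there, simple addition is enough.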